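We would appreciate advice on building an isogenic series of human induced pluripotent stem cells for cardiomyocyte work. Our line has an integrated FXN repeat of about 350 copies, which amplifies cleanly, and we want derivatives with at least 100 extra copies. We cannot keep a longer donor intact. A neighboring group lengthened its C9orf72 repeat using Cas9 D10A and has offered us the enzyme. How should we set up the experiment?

Make wild-type Cas9 ribonucleoprotein your lead candidate, with one guide cutting about 15 bp from the tract. Your neighbors' success may not transfer between motifs. In mouse embryonic stem cells, FXN nicks appear ineffective, whereas a double-strand break preserves most tracts and adds about 100–240 copies in a few percent of clones. That evidence is slim, reports from other labs are mixed, and human cells may differ. Pilot both enzymes beside untreated subclones, allowing 200–300 colonies per enzyme. Screen by PCR, verify gains and flanks with long reads, and scale up whichever works.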